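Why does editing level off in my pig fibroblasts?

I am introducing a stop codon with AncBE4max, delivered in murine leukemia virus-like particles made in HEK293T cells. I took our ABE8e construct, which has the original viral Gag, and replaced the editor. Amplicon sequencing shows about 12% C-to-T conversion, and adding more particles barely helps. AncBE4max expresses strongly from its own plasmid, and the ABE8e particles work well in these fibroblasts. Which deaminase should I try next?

Best answer: Before replacing the deaminase, recode the fusion's Gag with human-optimized codons and see whether you package more editor.

Gag and editor are translated as one protein, so the native Gag coding sequence can restrict supply however well the editor expresses alone. ABE8e is fast enough that it may succeed despite poor loading. Your plateau is also ambiguous, because helper Gag-Pol makes particles without cargo, and underloaded particles could saturate uptake.

1. Order the Gag segment with the same amino acids and human codon usage. Your HEK293T cells translate it, so pig codon preferences are irrelevant.
2. Keep the export signals, protease cleavage site, localization signals, tag and editor sequence. Leave the separate Gag-Pol helper alone.
3. Make old and new particles side by side. Per 75 cm² flask, start with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
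4. Quantify editor by Cas9 or tag ELISA and capsid by p30 ELISA. Estimate particles as 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles with 1,800 copies each. A higher editor-to-p30 ratio distinguishes better loading from simply making more particles.
5. Run both dose curves, then compare a matched dose at several loci, pairing the results by locus.

If cargo and editing both increase, supply was limiting. If cargo stays flat, check fusion expression and titrate fusion against helper. If only cargo increases, investigate guide loading, cargo release, uracil repair and the deaminase.

You might get around twice the cargo. Editing can improve severalfold at favorable sites, but expect less at most of them. The evidence is limited to this editor in very few cell types, and the reason recoding helps is unknown, so let your own comparison decide for pig cells. Report the resulting efficiency as belonging to that particular formulation.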